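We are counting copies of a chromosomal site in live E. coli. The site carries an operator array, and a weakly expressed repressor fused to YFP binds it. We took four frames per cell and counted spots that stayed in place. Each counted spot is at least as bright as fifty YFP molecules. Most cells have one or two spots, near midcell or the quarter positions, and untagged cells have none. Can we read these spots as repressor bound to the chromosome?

Read the spots as bound repressor and count them as usual. The justification follows from how a cell comes to be scored.

Let p be the chance that it shows a real focus and b the chance of an independent background focus. It appears empty only if it has neither, so the observed fraction f obeys 1 − f = (1 − p)(1 − b). Hence p = (f − b)/(1 − b).

When spots contain only a few molecules, b can be large. Unfused fluorescent protein can give apparently immobile, fork-like foci in roughly a third of cells, although untagged cells give almost none. Such work needs a fluorophore-only strain with the same promoter, non-replicating cells to test replication dependence, and standards of known stoichiometry to set the detection limit. Labs differ on this background, so anyone counting faint spots should measure their own.

Here, every counted spot equals at least fifty molecules, far above those faint foci. Thus b is effectively zero and p equals f. Report spots per cell, remembering that unresolved sister sites count as one.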